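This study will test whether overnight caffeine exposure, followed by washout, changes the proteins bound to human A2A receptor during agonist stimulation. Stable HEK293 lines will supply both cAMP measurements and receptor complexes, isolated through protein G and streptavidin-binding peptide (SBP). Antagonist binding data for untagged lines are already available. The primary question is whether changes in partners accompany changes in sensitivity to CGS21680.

All analyses will use receptor carrying two protein G domains, a TEV site and SBP at its N-terminus. This end supports wild-type signalling although it is short and has no signal peptide. The C-terminal fusion is excluded because, despite the long tail, it lowers agonist potency about 20-fold, distorting the very sensitivity under study. Its antagonist affinity is normal, so Kd alone will not establish eligibility.

Before caffeine treatment, about three clones will be paired with untagged lines of similar Bmax to prevent spare receptors from masking impaired coupling. We will fit complete CGS21680 curves for cAMP and calculate EC50(tagged)/EC50(untagged). Eligibility requires a ratio consistent with one, given variation among clones, and a similar maximum. Responses to a single saturating dose will not count.

Purifications from untransfected cells will define background. Surface expression will be reported for each condition, since eluates also contain immature, chaperone-bound receptor. Evidence for this construct does not establish normal internalisation, so any conclusion about trafficking will be checked separately with untagged receptor.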